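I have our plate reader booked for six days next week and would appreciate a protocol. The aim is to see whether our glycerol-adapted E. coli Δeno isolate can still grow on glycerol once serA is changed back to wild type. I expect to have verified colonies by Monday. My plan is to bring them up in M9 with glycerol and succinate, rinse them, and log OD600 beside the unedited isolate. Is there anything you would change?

Swap the glycerol in your starter medium for xylose. With glycerol there, some serA revertant cultures can grow within hours to days, carrying new changes in that gene and making a needed allele seem optional. Glycerol probably gives those mutants a head start even when succinate is available. Rinsing does not solve this.

On Monday, put eight separate revertant colonies into individual tubes of M9 with 40 mM succinate, trying 5 to 10 mM xylose initially. Treat the unedited isolate identically.

Once they have grown, give them three washes in M9 without carbon, spinning for three minutes at 6,000 × g each time. Load the plate at OD600 0.01 in M9 with 20 mM glycerol, and give each culture a companion well with succinate added to show that it is alive.

Start your booking when the plate is ready, and graph each well individually, since a mean conceals escapes. You should see flat revertant traces for five days or more. Any that climbs needs its full serA gene sequenced, beyond just the edited codon. Take living but nongrowing revertants beside a growing parent as support for necessity.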